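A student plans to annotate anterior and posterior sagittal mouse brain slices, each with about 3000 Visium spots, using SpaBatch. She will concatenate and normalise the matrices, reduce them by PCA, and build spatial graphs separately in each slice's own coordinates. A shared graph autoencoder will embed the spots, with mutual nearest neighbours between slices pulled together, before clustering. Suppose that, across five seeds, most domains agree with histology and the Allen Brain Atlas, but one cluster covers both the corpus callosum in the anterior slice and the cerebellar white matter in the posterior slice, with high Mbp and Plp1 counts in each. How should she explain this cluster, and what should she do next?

She should explain the cluster as white matter, a tissue type shared by two anatomically separate structures. She should label it "white matter/fibre tracts", then use slice and position to annotate its parts as corpus callosum and cerebellar white matter.

Both regions are rich in myelinating oligodendrocytes, which express Mbp and Plp1 strongly. Each Visium spot averages several cells, so myelin transcripts dominate the profiles in both places. The spatial graphs describe neighbourhoods within each slice, while the shared embedding groups similar expression across slices. Membership of one cluster therefore does not imply physical continuity.

Because anterior and posterior slices contain largely different structures, it is reasonable to ask whether mutual nearest neighbours forced a false match. If so, we would expect the joined regions to have discordant markers or to conflict with the histology. Here, both are known fibre tracts, and both have high myelin gene counts, which aligning the embedding cannot create. The other domains mostly agree with the atlas, and the pattern holds across five seeds. The match reflects real biological similarity, so there is no reason to abandon or weaken the integration.

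Next, she should show the cluster beside the histology and the Mbp and Plp1 maps, record the two anatomical sublabels, and finish annotating the remaining domains. Subclustering is needed only if differences between the two tracts are part of her research question.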